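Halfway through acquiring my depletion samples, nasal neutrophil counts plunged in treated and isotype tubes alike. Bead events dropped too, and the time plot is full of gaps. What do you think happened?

Most likely you had a partial clog, which is common with the mucus, bone fragments and DNA in nasal digests. Falling bead events and gaps in time point to interrupted sample flow, and depletion wouldn't affect beads or isotype tubes. The next candidates are air in the line, from a tube running dry or low sheath, and a poor tube seal.

Stop and keep the remaining samples cold and dark. Check the sheath, waste, seal and tube for cracks, then prime and run beads alone. If the rate is still erratic, run 10% bleach or the approved cleaner for five to ten minutes, followed by water. Steady beads after priming suggest air, while recovery only after cleaning suggests a clog. If neither works, ask the facility to check the sample line and move to another cytometer, with fresh compensation controls.

Filter samples through 35 to 40 µm mesh just before running, dilute them in buffer with 2 mM EDTA, and use a lower flow rate. Rerun an early good tube to confirm recovery, then the affected ones.

For existing files, gate on stable stretches of time and recalculate neutrophils per bead. Those counts may be usable if enough events remain, ideally at least 1,000 beads. Filtering after adding beads can alter that ratio, so use fresh aliquots if you have them.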